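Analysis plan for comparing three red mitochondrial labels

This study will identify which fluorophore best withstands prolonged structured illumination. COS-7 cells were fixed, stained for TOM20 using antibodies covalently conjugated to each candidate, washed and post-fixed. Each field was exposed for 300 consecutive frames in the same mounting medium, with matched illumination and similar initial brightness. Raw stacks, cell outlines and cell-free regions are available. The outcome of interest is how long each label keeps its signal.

Mean whole-cell intensity will be the primary measurement. That choice can mislead in living cells, where light-injured mitochondria release dye that goes on fluorescing in the endoplasmic reticulum. Such experiments need mitochondrial masks in every frame, along with separate scores for leakage and swelling. Here the cells are fixed and the fluorophores are attached to crosslinked antibodies. The label stays in place, so fading within a cell outline reflects bleaching, and those extra measurements are unnecessary.

The raw images contributing to each frame will be averaged, avoiding any rescaling introduced by reconstruction. One outline per cell and one nearby background region will serve for the entire stack, after a check for stage drift. With C as the cell mean and B as the background mean, retention at frame n will be [C(n) − B(n)]/[C(1) − B(1)].

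Fluorophores will be ranked by the number of frames taken to lose 20% of their signal. Final retention and variation between cells will also be reported. Conclusions will apply to this mounting medium and these illumination settings.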